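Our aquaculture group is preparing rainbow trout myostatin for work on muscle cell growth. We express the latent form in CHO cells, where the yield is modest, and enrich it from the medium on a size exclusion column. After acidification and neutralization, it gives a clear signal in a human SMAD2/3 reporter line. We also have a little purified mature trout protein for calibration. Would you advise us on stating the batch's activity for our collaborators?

First establish how much of that signal belongs to the fish protein. Hamster proteins come through the column too, and any that acid activates could drive your reporter, with a convincing dose response and nothing beforehand. Modest yield raises the risk. Evidence on this background is thin and may not carry over to CHO cells, so test your own batch.

Begin by checking that 100 nM GASP1, a selective blocker of mammalian GDF8 and GDF11, silences your trout standard at a comparable dose. Everything else depends on that.

If it does, take equal volumes of expressing and empty-vector medium through identical purification. Expose both, plus buffer, to pH 2.5 for an hour and neutralize. Titrate below saturation with and without GASP1. Read concentrations from the trout curve, then multiply each pair's difference by its dilution factor. Give your collaborators that figure as GASP1-sensitive activity.

The leftover signal should approximate the acidified mock, dilutions should agree, and standard added to that mock should be recovered. Clean up further if background predominates. Finally, seek acid-free confirmation in reporter cells with and without the tolloid protease TLL2, including mock and GASP1 wells.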